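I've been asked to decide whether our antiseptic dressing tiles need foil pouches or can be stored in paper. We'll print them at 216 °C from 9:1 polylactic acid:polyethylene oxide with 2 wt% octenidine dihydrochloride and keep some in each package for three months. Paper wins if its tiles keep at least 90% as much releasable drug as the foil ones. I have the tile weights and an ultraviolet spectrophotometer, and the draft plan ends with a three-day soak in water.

The packaging decision rests on a ratio, so both numbers have to mean something. This blend, printed at this temperature, gives up almost no octenidine to water, yet nearly all of it to 2 wt% Tween 20 within three days. With water I'd be dividing one trace by another and could miss a real storage loss.

I'll make the surfactant solution from 20 g Tween 20 and 980 g water. Weighed tiles, fresh and from each package, will each shake in 20 mL at 37 °C for 72 hours. I'll read absorbance at 280 nm, with standards in the same liquid and similarly stored drug-free tiles as blanks. Concentration × volume / drug load gives the released fraction.

I also want matched tiles in simulated wound fluid. Culture media draw only about a tenth or less from these prints, and it is unsettled whether Tween predicts what a wound receives, so I'll report that result separately.

I'll recommend paper if its tiles release at least 90% of the foil value in Tween.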